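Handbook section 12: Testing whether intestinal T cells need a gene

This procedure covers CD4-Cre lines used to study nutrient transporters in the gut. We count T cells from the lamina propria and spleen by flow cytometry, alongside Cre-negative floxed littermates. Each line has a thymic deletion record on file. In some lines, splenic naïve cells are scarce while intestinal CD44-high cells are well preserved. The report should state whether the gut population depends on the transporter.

Most people first compare gut counts and call the transporter dispensable if they match. However, rare cells that escaped Cre can expand as mutants disappear and refill the tissue, even in young animals.

1. Sort CD44-high gut cells and splenic naïve, CD62L−CD44+, and CD62L+CD44+ cells, keeping CD4 and CD8 separate, because either lineage can be replaced. Check purity, since contaminating epithelium carries the intact gene.
2. Test every fraction by genomic PCR for floxed and deleted alleles. This matters most, because the thymic record cannot reveal later selection.
3. Quantify mixed fractions by qPCR, because band brightness is unreliable. Normalize the floxed exon to an unaffected locus and to Cre-negative floxed cells, giving r = 2^(−ΔΔCt). With two floxed alleles, between r and min(2r, 1) of the cells retain a copy.
4. Subtract those cells, because raw totals understate mutant loss.
5. Report an undeleted gut population as evidence that mutants failed to populate the tissue or compete. Only deleted cells can show that residence is possible without the transporter.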